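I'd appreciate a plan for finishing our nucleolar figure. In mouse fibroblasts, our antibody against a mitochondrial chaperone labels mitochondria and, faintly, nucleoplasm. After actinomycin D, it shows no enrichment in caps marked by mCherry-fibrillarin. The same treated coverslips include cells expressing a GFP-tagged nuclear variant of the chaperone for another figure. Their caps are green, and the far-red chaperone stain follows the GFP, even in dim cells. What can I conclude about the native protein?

Ordinarily you would compare staining in the caps with nearby nucleoplasm and call a flat signal negative. The weakness is that an antibody can recognise its protein elsewhere yet miss it within a nuclear body. This matters whenever the antibody has never been seen to detect its target in the structure concerned.

Your variant-expressing cells remove that worry. GFP places the chaperone in the caps, and the same antibody finds it there under identical treatment and fixation. Proceed with the standard analysis.

Select cells without GFP and outline their caps from the fibrillarin image. Use a far-red exposure suited to native protein levels. After subtracting background, divide each cap's intensity by that of neighbouring nucleoplasm, average per cell, and compare independent preparations alongside your routine specificity controls.

If values cluster around one, report no detectable enrichment of the endogenous chaperone in nucleolar caps. Show a variant-expressing cell beside that panel as evidence of detectability. Its recruitment does not contradict your result, because an overexpressed, redirected protein can behave differently.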